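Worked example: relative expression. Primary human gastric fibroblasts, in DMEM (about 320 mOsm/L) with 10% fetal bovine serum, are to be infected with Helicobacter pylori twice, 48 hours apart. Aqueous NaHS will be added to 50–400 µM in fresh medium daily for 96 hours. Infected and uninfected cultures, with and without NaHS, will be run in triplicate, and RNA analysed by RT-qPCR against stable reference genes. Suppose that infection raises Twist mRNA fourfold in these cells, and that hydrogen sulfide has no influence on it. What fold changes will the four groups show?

Let's set the uninfected, untreated cultures to 1 and ask whether adding NaHS changes anything besides sulfide exposure.

We are adding sodium too, and enough salt can alter gene expression. At the top dose, 400 µM NaHS contributes 0.4 mM sodium and about 0.8 mOsm/L in total. Against roughly 155 mM sodium and 320 mOsm/L, both increases are about a quarter of one percent. Osmotic responses generally need tens of mOsm/L, so we are far short. Because we replace the medium daily, the additions don't accumulate either.

We might also wonder about pH, since hydrosulfide takes up protons as it forms hydrogen sulfide. But we have at most 0.4 mM of it in medium buffered with tens of millimolar bicarbonate under carbon dioxide. Any shift should be slight and brief, with little prospect of moving Twist measurably.

With stable reference genes, and sulfide having no influence as supposed, we therefore expect fold changes of about 1 for uninfected cells without NaHS, 1 for uninfected cells with NaHS, 4 for infected cells without NaHS, and 4 for infected cells with NaHS. That pattern should hold throughout 50–400 µM. At near-perfect amplification efficiency, both infected groups will have a ΔΔCt of about −2, and NaHS will give a ratio of about 1 against its matching untreated group.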